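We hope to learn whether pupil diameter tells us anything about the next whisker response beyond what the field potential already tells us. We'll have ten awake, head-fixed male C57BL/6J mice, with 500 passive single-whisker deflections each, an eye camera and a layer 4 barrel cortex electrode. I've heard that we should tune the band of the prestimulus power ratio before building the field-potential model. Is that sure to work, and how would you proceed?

Expect it to work, although the gain in any one mouse isn't guaranteed. In this preparation, the conventional 1–5 Hz ratio understates how predictable early responses are, and tuning raises held-out variance explained by about half. Most variability still goes unexplained. With an untuned baseline, you risk crediting the pupil with information that was in the field potential all along.

Set aside 30% of each recording. Describe the first 25 ms of each response, less its onset voltage, with two principal components, and predict their quintile means with a Gaussian-kernel support vector machine.

Give it two inputs from your electrode. One is activation, the mean over the final 10 ms before deflection minus the mean from −1000 to −200 ms. The other is power from 1 Hz to an upper limit, divided by 1–50 Hz power, over the preceding 2 s. Choose that limit between 5 and 40 Hz by five-fold cross-validation within each recording. It typically lands around 27 Hz.

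Then fit a second model that adds pupil diameter, and report its gain over the tuned model on the same set-aside trials.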